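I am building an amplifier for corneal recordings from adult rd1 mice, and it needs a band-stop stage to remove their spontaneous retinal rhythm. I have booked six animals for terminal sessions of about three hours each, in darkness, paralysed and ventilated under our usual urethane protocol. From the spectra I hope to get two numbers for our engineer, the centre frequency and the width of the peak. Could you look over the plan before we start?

The urethane stands out, because it changes both numbers you want. It slows the rd1 rhythm to about 7-8 Hz and narrows the peak to roughly 1 Hz, so your stopband would be too low and too narrow. Use intraperitoneal ketamine (87.5 mg/kg) and xylazine (10 mg/kg), with top-ups scheduled in unparalysed mice and continuous heart-rate monitoring. Even under paralysis and ventilation, expect a 10-15 Hz peak about 5 Hz wide, matching isolated retina in frequency. The evidence is limited and lacks awake recordings, so keep the stage tunable.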